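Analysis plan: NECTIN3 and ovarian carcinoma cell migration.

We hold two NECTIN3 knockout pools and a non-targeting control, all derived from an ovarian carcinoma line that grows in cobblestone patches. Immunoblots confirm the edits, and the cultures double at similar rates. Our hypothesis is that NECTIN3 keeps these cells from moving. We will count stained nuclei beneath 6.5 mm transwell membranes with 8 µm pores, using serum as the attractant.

Rationale. Controls must have junctions at the moment serum is introduced. If placed over attractant straight after trypsinisation, or too far apart to touch, they may cross as readily as knockouts and conceal a real effect. Dense seeding and starvation on the membrane are therefore both required.

Pilot. Support for this design comes mainly from NECTIN1 in melanoma, so its suitability here needs checking. We will vary density and settling time, then select conditions that leave controls viable with α-catenin at their borders. We will include a 24-hour starvation, which may enlarge the difference.

Procedure. Unless the pilot indicates otherwise, each experiment will follow these steps.

1. Cells will be detached, washed clear of serum and resuspended in serum-free medium lacking insulin and IGF1, since these can suppress junction assembly.
2. Each insert will receive 40,000 cells in 150 µL, based on 120,000 cells/cm² multiplied by 0.33 cm².
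3. Inserts will rest for 12 hours over 600 µL of the same medium.
4. One spare per genotype will then be fixed to count cells that have already crossed. Another control insert will be stained for junctions.
5. The remainder will be lifted gently into wells holding 600 µL of medium with 10% serum, leaving the upper medium serum-free.
6. After 16 hours, or about 6 if the line proves fast, we will fix the membranes, wipe their upper faces and count nuclei underneath.

Analysis. Each pool's mean count will be divided by that of its same-day control. We will report these ratios across independent experiments, alongside the counts at transfer.

Interpretation. All genotypes will also be tested at high and low density, with and without settling. Unsettled cells will spend an equal time starving in flasks. If contacts provide the restraint, sparse or unsettled controls should approach the knockouts. We will accept a finding of no effect only where control junctions were confirmed.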